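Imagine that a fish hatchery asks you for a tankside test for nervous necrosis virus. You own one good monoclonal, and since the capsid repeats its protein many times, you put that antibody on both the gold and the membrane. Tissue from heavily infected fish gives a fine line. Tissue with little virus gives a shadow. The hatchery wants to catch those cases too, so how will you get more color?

Most of you would add conjugate. But consider who gets there first. The gold has the whole journey to bind virus, and the line has only moments. If the sites are already taken, labeled virus sails past. Both denser coating and additional particles can do this, and washing will not necessarily save you.

So vary the two together. Find the least antibody that stops OD 1 gold, meaning optical density one, from aggregating in salt. Draw four rows for 0.5, 1, 1.5 and 2 times that loading. Draw six columns for OD 0.5, 1, 2, 4, 6 and 8. Block and wash your conjugates, check their spectra, and apply an identical volume in every square. Run each twice with weakly positive fish extract and twice with uninfected extract. You want the boldest line from stable gold with clear blanks. If that square is on the border, draw more squares.

Why so wide a search? Masking is inferred from few assays, and laboratories get conflicting trends. One strip wants OD 0.5, while another improves until background caps it around 4–6. Test yours.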